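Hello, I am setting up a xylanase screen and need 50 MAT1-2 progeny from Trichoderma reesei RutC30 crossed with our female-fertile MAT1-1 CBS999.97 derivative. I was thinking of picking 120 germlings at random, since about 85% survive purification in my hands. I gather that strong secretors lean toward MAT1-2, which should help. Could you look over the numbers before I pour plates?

Plan on about 330 germlings. Your 120 would probably yield fewer than 30 MAT1-2 strains.

RutC30 is heavily mutagenized and rearranged, and only around a quarter of viable progeny from this pairing are MAT1-2. Selective spore death is the plausible but unproven cause, and picking randomly cannot correct it. The lean among strong secretors is relative to that low starting frequency, and MAT1-2 is a minority even there.

Use p = 0.27 provisionally, and solve np − 1.645√(np(1−p)) ≥ 49.5 for about 95% assurance. You need 224 viable isolates, or 277 at a cautious p of 0.22. Dividing 277 by 0.85 gives 326 germlings.

Spread about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and pick all germlings from every plate used. Freeze the leftover spores.

Type the first 50–100 isolates against both fertile testers before any secretion screening. The planning figure has a narrow evidence base, so compare it with your own fraction and binomial interval, and resize the batch if they disagree.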